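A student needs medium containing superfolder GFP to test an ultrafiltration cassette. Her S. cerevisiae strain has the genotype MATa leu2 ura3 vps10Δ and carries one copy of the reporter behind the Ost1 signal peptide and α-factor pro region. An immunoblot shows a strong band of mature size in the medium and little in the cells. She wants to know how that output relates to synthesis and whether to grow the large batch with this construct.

Most people would simply scale up the working construct, and here that is right.

Let S be the amount synthesized, E the fraction passing through the endoplasmic reticulum (ER), and L the fraction then diverted to the vacuole by Vps10. Secretion is approximately Y = S × E × (1 − L). With S and E fixed, disabling Vps10 multiplies Y by F = 1/(1 − L), giving L = 1 − 1/F.

For this GFP, the pro region raises E mainly by rescuing posttranslational entry. Behind cotranslational Ost1, it accelerates exit without adding yield. In wild-type S. cerevisiae it also increases L, so a direct Ost1 fusion wins. In Pichia, L is negligible and the hybrid does well.

Her genotype includes vps10Δ, so L is zero and there is no such loss to recover. She should grow the batch as planned and blot it to confirm output, since this model rests on one reporter and results vary among labs. A different protein would require comparing yield and processing across Ost1 alone, the hybrid and the complete α-factor leader.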